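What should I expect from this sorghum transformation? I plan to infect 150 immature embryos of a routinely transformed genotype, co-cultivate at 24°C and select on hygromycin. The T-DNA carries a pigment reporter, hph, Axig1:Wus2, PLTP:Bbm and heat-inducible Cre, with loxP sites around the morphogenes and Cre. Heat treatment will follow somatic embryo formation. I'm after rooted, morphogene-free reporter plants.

Best answer: Weak expression combined with a wish for morphogene-free plants brings to mind a known difficulty. When one cell has to supply a signal to others, a small output may not stretch that far. That is probably why Axig1:Wus2 can yield nothing when trait and morphogenes come in separate cultures, where a strong promoter such as PLTP is the right choice.

For that to happen, though, the desired cell has to depend on its neighbours. Your reporter and Wus2 share a T-DNA, so the regenerating cell makes its own WUS, and loses the gene only after embryo formation. Axig1 is adequate for this.

Expect somatic embryos and then reporter-bearing shoots, in numbers that depend on your batch and on excision efficiency. Keep the vector as it is, apply the heat treatment, and confirm excision by PCR as usual.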